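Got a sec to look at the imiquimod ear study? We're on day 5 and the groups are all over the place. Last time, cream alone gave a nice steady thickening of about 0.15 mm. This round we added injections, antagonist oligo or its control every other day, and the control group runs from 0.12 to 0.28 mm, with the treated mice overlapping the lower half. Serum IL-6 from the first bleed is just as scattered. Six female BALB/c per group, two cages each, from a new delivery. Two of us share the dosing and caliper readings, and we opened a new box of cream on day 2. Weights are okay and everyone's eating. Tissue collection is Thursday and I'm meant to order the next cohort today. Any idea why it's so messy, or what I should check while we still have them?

My best bet is a difference between the two of you in caliper technique or cream application. Scattered IL-6 points more towards dosing, though it's noisy and sensitive to bleed timing. Today, plot each mouse's change from baseline by operator and cage, then both measure the same ears blind, in triplicate, before applying cream. If you disagree by more than about 0.02 to 0.03 mm, use one reader. Either way, weigh the cream portions and have one person apply them.

Next I'd suspect the injections, since your controls reach well above last round's thickening. Control oligos aren't always inert, so check yours for CpG motifs and endotoxin, and review the injection records. The usual 15-mer control for IRS661 can pass both checks and still induce IL-6 in mouse pDCs, though its effect on skin is uncertain. If that's yours, test it on cells with and without agonist, and switch to a validated IRS661 scramble next cohort if it stimulates. Clustering by cage would suggest the new mice or grooming, so look for scratched ears. The cream box is less likely if everyone switched together, but confirm the brand and strength.

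Keep Thursday's collection, at a fixed interval after the last dose. Take ear punch weights, histology, frozen ear for RNA, serum and spleen weights. Consistent punch weights despite scattered readings would implicate the calipers.

I'd order today, adding cream-only and cream plus saline groups, with about eight to ten mice each and treatments mixed within cages. Overlap at six per group doesn't show that the antagonist failed.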